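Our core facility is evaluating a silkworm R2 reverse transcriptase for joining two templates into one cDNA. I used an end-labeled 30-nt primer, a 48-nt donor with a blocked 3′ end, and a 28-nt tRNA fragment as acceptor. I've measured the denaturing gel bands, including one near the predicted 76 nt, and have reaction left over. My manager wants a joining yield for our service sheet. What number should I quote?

Quoting the 76-nt band directly could advertise molecules containing no tRNA sequence as successful joins. An internal jump into another donor can match that size, and free primer starting at a donor end would give about 78 nt. Jumps to the blocked end may add longer products. These routes were described for a group II intron enzyme, so their importance for R2 needs checking.

Run the leftover material alongside fresh no-acceptor and primer-plus-acceptor controls. Measure each region above the unswitched product as I, then recover and sequence its cDNA without any tRNA-specific amplification primer. From all reads in that region, obtain c, the fraction starting with a correctly primed, entire donor copy, and a, the fraction where that copy runs on into the tRNA fragment. Call the entire but unswitched donor signal U, including copies with a few non-templated bases.

Quote 100 × Σ(I × a) / [U + Σ(I × c)] as an estimated percentage, since the weighting is unvalidated. Check that donor-derived signal roughly agrees with the no-acceptor control. If you cannot sequence, describe the longer-product fraction as an upper limit.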